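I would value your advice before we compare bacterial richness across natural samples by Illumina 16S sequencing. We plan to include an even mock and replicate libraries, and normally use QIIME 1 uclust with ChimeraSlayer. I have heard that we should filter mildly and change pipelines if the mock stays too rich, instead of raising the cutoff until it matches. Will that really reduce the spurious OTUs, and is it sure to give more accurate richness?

Yes, switching reduces spurious mock OTUs. UPARSE, mothur (discarding sequences with three or fewer reads) and denoisers usually leave roughly a dozen or fewer where uclust leaves hundreds. And yes, harsh cutoffs can remove true members. Whether mild filtering measures natural richness more accurately than mock tuning is still an open question.

Drop OTUs with one or two reads, then those below 0.005% of total reads, and verify every mock member. If a several-fold excess persists, check for chimeras and contamination and switch pipelines. Stay mild unless your natural replicates also back a stricter cutoff.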